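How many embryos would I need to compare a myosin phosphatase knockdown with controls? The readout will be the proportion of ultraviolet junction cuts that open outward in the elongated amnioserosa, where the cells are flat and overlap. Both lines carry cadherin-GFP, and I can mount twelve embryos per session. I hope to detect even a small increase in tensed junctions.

Best answer: Before calculating, ask what else could land in the category you're counting. A destructive probe can damage unlabelled structures beside its target, and if that produces the same readout, replication merely estimates the mixture more precisely.

In this tissue, nuclei often lie under junctions, invisible in your GFP channel. Cuts usually move inward, and the occasional outward ones are associated with nuclear hits. Nobody knows the mechanism or the exact frequency. Your control proportion may thus be inflated, and if the knockdown shifts nuclei, you could find a significant difference in "tension" that reflects only what the beam encountered.

Base the sample size on a pilot that spares nuclei. Put histone-RFP into both lines, take a stack before every shot, and choose junctions clear of any cell's nucleus by more than the reach of the damage. Repeat the nuclear image after cutting, and have hits scored by someone who hasn't seen the movement. Tabulate direction against hits for each genotype. Use the outward proportion among spared cuts in your power calculation, then add enough embryos to replace those with hits, which you should report separately.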